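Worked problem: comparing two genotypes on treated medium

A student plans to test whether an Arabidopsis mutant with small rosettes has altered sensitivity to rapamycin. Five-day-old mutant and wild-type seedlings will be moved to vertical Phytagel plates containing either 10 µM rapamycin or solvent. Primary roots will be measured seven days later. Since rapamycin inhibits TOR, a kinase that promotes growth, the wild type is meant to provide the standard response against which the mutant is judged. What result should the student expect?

The treated wild-type roots will be nearly as long as their controls. Rapamycin does slow them under these conditions, but the inhibition is gone after one or two days, and the remaining days of recovered growth dominate the final length. The intended standard will therefore show almost no response, and a resistant mutant could look just like it. Precipitation of the drug is the probable cause, though degradation or adaptation by the seedlings is also possible.

To expose the response, the week must be divided into days. Prepare both media with 0.1% DMSO. Mark the position of each tip on the back of the plate at transfer and every 24 hours afterwards, then scan the plate and measure the segments between marks. For each genotype, calculate

R(d) = mean segment length on rapamycin on day d / mean segment length on solvent on day d.

Segments are essential here. A root that has regained its full growth rate still lacks the length it lost earlier, so cumulative measurements obscure the recovery.

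In the wild type, R will fall below 1 at first and then return towards it. The mutant needs its own curve, since altered sensitivity may change the duration of the response as well as its depth. Total growth summarises a curve well when R is constant, or declines and stays low. It understates the early effect when R rebounds.

The student should next establish whether the early dip is sufficiently large and reproducible to separate the genotypes. If it is, the first comparison to try uses one window for both, probably the first 24 or 48 hours, and is reported as an early response alongside the full curves. To examine sustained TOR inhibition, the student should add the mechanistically different inhibitor AZD-8055, in a dose series centred near 0.6 µM, which roughly halves wild-type root growth.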